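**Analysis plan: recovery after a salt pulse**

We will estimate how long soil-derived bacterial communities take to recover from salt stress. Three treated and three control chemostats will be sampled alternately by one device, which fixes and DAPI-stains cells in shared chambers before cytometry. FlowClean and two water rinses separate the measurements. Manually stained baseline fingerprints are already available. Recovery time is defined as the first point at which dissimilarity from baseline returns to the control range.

Fingerprints reflect the preceding wash as well as the community. Neat or 10% FlowClean can shift them despite two rinses, biasing recovery times, while neat cleaner removes scarcely more cells than water.

We will therefore wash the full path with one part FlowClean to 99 parts ultrapure water, then rinse twice. Because roughly 1–4% carryover will remain, a 0.1% cutoff would be too low. We will flag populations at a few percent of their preceding concentration. Evidence for soil communities is lacking, so we will first check post-sample blanks and matched manual preparations.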